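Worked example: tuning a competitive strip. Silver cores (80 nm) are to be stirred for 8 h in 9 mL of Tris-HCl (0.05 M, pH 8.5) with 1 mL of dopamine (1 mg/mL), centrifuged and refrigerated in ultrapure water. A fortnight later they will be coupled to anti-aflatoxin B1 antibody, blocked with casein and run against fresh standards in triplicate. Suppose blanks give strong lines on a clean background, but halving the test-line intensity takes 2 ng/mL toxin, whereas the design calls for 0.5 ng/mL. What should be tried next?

In a competitive strip, toxin must occupy enough antibody sites to stop particles binding at the test line. When antibody is plentiful, more toxin is needed, and a particle with many antibodies can still be captured when most of its sites are filled. A densely coated test line makes that capture easier still. Strong blanks with weak inhibition therefore suggest an excess of reagent.

Could the fortnight in water have spoiled the particles? Serious oxidation would weaken their colour, while aggregation would cause streaking or leave material stuck at the start of the membrane. Strong lines on a clean background argue against both, as expected for refrigerated, polydopamine-coated cores. Blanks and standards also use the same batch at the same age, so a modest colour change cancels in their ratio. Remaking the particles is unlikely to close a fourfold gap.

The strong blank provides signal that can be traded for sensitivity, as far as the antibody's affinity allows. **The next step is to reduce the antibody in each test.** Try one-half, one-quarter and one-eighth of the present antibody loading, each with the current and a halved probe volume, and run 0, 0.5 and 2 ng/mL standards in triplicate. If needed, lower the test-line conjugate concentration as well. Keep the combination that gives a reliably readable blank and about half that intensity at 0.5 ng/mL.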